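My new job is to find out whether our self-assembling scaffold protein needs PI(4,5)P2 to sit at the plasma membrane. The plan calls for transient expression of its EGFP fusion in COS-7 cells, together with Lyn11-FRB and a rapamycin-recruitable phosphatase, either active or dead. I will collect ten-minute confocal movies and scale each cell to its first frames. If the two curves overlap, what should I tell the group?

Announcing "no lipid requirement" would overlook a possible loss before filming starts. Lyn11-FRB alone reduces membrane localization of at least one oligomerizing protein in these cells. Both my groups contain it, and scaling turns any baseline into 100%.

So I'll first image the scaffold with and without the anchor, matching expression, total DNA and time after transfection. I'll compare unscaled L = 100 × M/(M + C), using mean membrane and cytosolic intensities, with free EGFP marking the floor. If L drops, I'll try less anchor or another tether.

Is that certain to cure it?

No, neither is a proven fix. I'd have to see the baseline recover and rapamycin still release a PI(4,5)P2 reporter in separate wells.

If the anchor leaves L unchanged and well above the floor, overlapping curves speak only to retention over minutes. If it lowers L, I'll call them inconclusive and run an anchor-free test, expressing constitutively active 5-phosphatase IV for 14 hours alongside inactive-enzyme and scaffold-only controls.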